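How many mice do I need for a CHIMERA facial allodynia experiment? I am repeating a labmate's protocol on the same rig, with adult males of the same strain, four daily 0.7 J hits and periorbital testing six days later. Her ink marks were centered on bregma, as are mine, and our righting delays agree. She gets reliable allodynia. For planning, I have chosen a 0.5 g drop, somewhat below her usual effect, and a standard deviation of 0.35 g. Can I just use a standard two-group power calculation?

Yes, the standard calculation is appropriate.

Borrowing an effect size goes wrong when the piston lands somewhere different. Hits about 5 mm ahead of bregma can delay righting just as much as bregma hits while barely changing facial thresholds, so agreement on energy, count and righting would not have been enough. However, your ink marks and hers are both on bregma. That concern does not apply, and you have no need for an extra arm comparing sites.

1. Declare the day-six periorbital threshold as your primary outcome, with the mouse as the experimental unit. Repeated filament applications do not add to your sample size.

2. Choose the error rates. A two-sided alpha of 0.05 and 80% power correspond to normal quantiles of 1.96 and 0.84.

3. Calculate n per group = 2 × (1.96 + 0.84)² × SD² / difference². Your values give 2 × 7.84 × 0.1225 / 0.25, or about 7.7. Round up to eight and add one to allow for using a t test, giving nine per group.

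4. Allow for losses. If you expect to lose about a tenth, start with ten shams and ten injured mice.

5. Habituate the animals, record baselines and randomize them. Give shams the same anesthesia and handling, and continue your present positioning and inking routine.

6. Have someone blind to group measure thresholds. If you want supporting evidence for the phenotype, score grimace around day five and collect trigeminal ganglia for Egr1 around day seven.

7. Compare the groups with Welch's t test and report the difference with a 95% confidence interval. If your labmate's readings tend to pile up at the filament limits, specify a rank-based test beforehand and allow a few more animals.

As with any power calculation, the answer depends on your assumed spread, so check that 0.35 g is realistic for the person doing the testing. Then go ahead.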